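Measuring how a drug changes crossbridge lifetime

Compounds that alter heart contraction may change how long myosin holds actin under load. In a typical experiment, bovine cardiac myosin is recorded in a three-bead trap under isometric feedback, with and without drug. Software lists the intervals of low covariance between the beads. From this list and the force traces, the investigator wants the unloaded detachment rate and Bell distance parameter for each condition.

The event list must be checked for broken attachments before anything is filtered or measured. Under feedback, covariance sometimes climbs for less than about 5 ms while the crossbridge persists, and even peak-to-peak detection may score a detachment. Lifetimes then shrink, load sensitivity appears weaker, and early fragments are assigned too little force because their baselines are still loaded. A minimum duration does not undo this damage.

First establish the resting level and noise of motor-bead force from neighboring long unbound periods. Then close each gap that meets two conditions: it is shorter than twice the covariance window, and force does not return to that resting level. Brevity alone is insufficient, since myosin can truly rebind quickly.

Afterward, reject events shorter than two windows and allow for this dead time in fitting. Average force over each event, omitting 2 ms at both ends, and subtract the relaxed baseline that follows it.

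The gap limit has not been optimized, so vary it and confirm that the apparent drug effect holds.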